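A cell biologist would naturally expect markers that purify glial progenitors from spinal cord to do so in brain. Yet the same rule, A2B5 present and PSA-NCAM absent, selects mostly neurons from embryonic rat dorsal forebrain. It takes an independent neuronal stain to expose them. Specificity depends on what else the sample contains.

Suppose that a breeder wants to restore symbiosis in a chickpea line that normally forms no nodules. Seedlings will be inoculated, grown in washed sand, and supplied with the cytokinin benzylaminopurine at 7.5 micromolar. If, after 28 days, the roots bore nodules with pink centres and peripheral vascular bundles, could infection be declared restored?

The inference moves a familiar signature into unfamiliar circumstances, where a different population may display it and be awarded the target's identity. Nodule appearance here serves as the sorting rule, and hormone-induced pseudonodules as the neurons. A line that admits no bacteria could thus be reported as rescued.

Mature chickpea pseudonodules can show exactly this appearance without rhizobia, so an independent stain is again required. Section the structures centrally at 100 micrometres, however pink they are, and use 0.05% toluidine blue at pH 4.4. Compare them with uninoculated, hormone-treated plants and with an inoculated nodulating cultivar given solvent. Declare infection only on finding large central cells with dark purple contents.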